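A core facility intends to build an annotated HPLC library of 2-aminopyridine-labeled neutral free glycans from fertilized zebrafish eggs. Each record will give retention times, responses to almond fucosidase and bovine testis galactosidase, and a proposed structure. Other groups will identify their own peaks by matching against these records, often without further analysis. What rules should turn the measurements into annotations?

Begin with what produces a record. An enzyme removes a residue, and the smaller glycan elutes at a different time. An unchanged time can thus mean either that the residue is missing or that it survived.

Survival does occur here. Glycans assigned a Galβ1-4Gal cap resist 5 mU of the galactosidase overnight at 37 °C, and their α1-3 fucose resists 4 U of the fucosidase. There are no numbers for the extent, and the cap is deduced chiefly from composition and its fit with known zebrafish glycans. The cap might be a poor substrate that also shields the fucose, but the cause is unsettled. Whatever the reason, a false "absent" would pass to everyone who uses the library. The rules follow from this.

1. A digest cannot reveal residues it leaves behind, so obtain an LC-MS composition for every peak.

2. Calculate the surplus as total hexoses minus core hexoses minus the number of antennae. For a triantennary Hex9HexNAc4dHex3 with three core mannoses, this is 9 − 3 − 3 = 3. Flag any surplus as possible capping, because mass gives neither identity nor linkage.

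3. Ordinary controls say nothing about capped antennae, so test each enzyme on an authentic capped, fucosylated glycan. Use the normal dose and an exploratory tenfold dose, with Galβ1-4GlcNAc and Lewis x controls alongside. Without a standard, use a flagged peak, but draw no conclusion about absence if it stays put.

4. One antenna can digest while another remains intact, so count lost residues by MS after any shift. Adopt the conditions only if the capped antenna is cleaved.

5. Label the remaining structures "resistant, unresolved," and pursue them by MS/MS against standards, methylation analysis or NMR.

Keep the usual digests for uncapped antennae. Store the observed response separately from the structural call, and publish "absent" only where a cap-validated digest or an independent method backs it.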